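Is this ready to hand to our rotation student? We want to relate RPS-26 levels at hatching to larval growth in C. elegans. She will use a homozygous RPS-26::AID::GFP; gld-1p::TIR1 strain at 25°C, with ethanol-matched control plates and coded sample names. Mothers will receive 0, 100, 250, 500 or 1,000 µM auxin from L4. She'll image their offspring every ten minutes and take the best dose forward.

The plan varies the inducer five ways while holding fixed the component that responds to it. A titration like that assumes that the component can affect the thing you measure. When it operates in an earlier stage or another tissue, the assumption can be false, and then every concentration gives the control value.

Your fixed component is gld-1p::TIR1, expressed mainly in the distal germline, while your readout is a newly hatched larva. This driver fails to lower hatchling RPS-26 even with mothers on 1 mM throughout their development. The evidence is limited and the explanation is open, so I wouldn't extend that to other targets. But it is your target, and your whole series lies at or below that dose. She would probably have no best dose to take forward, and might blame her technique.

Have her change the driver before pouring the series. She needs sun-1p::TIR1, which is active in the germline and early embryo, homozygous alongside the tagged gene. Start with 250 µM for 24 hours from L4, and titrate around it only if hatchling fluorescence per area misses a 10-15% reduction. Tell her that about 12% counts as success, and to plan on roughly 100 larvae per condition over three experiments. She should fit growth at 2.5-6 hours after hatching, because the deficit and the slower growth both largely disappear during L1.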